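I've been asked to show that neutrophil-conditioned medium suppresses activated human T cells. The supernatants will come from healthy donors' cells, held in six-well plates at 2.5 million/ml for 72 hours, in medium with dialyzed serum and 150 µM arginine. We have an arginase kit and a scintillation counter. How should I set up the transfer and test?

The obvious route is to detect the enzyme, transfer the medium and expect less division. But that treats a mixture as though it had one ingredient, and a slow inhibitor can lose to a quick stimulant if collected too soon. Neutrophils do release such a stimulant, which is why their first-day supernatants can boost proliferation despite high arginase activity.

That reversal needs enough arginine to be left for growth. My cultures get three days at twice the 1.25 million cells/ml that suffices to abolish proliferation in this medium. Depletion will have had its time.

So the obvious route stands. I'll confirm arginase, activate T cells in the cleared supernatant for 48 hours, pulse with thymidine for 16, and divide by the same donor's activated medium control, expecting strong suppression.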